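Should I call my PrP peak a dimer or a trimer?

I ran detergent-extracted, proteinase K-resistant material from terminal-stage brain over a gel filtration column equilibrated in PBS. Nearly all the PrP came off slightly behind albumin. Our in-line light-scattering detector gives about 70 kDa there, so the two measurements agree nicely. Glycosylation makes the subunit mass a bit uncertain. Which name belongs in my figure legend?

Detergent micelles elute near albumin, and much larger prions can emerge with them. The likely explanation is that prions cling to the resin in plain PBS until the sample's micelles free them. Those micelles can also supply your 70 kDa reading, so the agreement proves little.

For now, write "size undetermined, probably large multimers". Terminal-stage protease-resistant particles mostly weigh hundreds of kilodaltons to megadaltons. That expectation doesn't extend to early infection or freshly amplified material, where small oligomers can predominate.

To settle it, sediment your load and peak through sucrose velocity gradients alongside monomer and size standards. Match each sample's density to the top layer, and include a gradient containing detergent. Real dimers or trimers will remain near the top. If yours travel far down, report the bound set by your standards.

Also inject detergent alone to see whether it reproduces the scattering, and rerun with detergent in the PBS. Movement toward the void suggests sticking. Not every lab sees this behavior, so test your own material.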